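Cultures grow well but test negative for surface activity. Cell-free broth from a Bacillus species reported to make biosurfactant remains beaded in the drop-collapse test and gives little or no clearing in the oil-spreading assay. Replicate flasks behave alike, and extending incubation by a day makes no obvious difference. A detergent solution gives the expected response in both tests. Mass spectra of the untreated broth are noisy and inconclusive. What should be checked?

Check the strain first. Biosurfactant production varies within a species, and even type strains can lack the expected lipopeptide despite carrying its genes. B. subtilis 168 and many derivatives make no surfactin because their sfp gene is defective. Confirm your strain's identity and provenance, and grow a known producer such as ATCC 21332 alongside it. If only the reference works, you probably need to change strains.

If both fail, suspect the conditions, since good growth in rich broth can give low yields. Try Landy medium or mineral salts with 2 to 4% glucose, using 50 mL in a 250 mL flask at 30 C and 180 rpm. Sample at 24, 48 and 72 hours. Check the final pH too, because surfactin precipitates below about pH 5 and can be discarded with the cells. Adjust acidic cultures to pH 8 before spinning, and test unfiltered supernatant, as membranes can retain lipopeptides.

The product may also be too dilute. Acidify 50 mL of supernatant to pH 2 with HCl, refrigerate overnight, spin and extract the pellet with methanol. Dry a portion, redissolve it in a little pH 8 buffer and repeat oil spreading against a medium blank.

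This also removes much of the salt that probably spoiled your spectra. Look for clusters spaced by 14 Da at m/z 1000 to 1150 and 1435 to 1545. Run a cell extract in 50% acetonitrile with 0.1% TFA too, especially for B. pumilus, whose pumilacidins stay mainly on the cells. If both extracts are negative, screen other isolates by oil spreading.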